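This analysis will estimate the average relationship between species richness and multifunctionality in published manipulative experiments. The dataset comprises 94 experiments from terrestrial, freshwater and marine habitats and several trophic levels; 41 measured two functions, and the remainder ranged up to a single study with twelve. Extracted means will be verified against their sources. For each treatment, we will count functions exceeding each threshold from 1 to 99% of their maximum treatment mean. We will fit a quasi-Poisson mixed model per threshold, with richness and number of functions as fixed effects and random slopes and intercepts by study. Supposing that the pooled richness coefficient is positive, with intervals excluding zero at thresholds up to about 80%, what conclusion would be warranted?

If your conclusion proved wrong despite verified means, I would first look for one influential experiment, such as the twelve-function study or one with a very long richness gradient. To create the result, it would have to outweigh 93 others that showed essentially nothing. Random slopes let an unusual study have its own slope and limit its pull on the average, while the log link and the term for number of functions absorb much of the difference in count scale. It could shift the magnitude a little, but is very unlikely to produce the sign across so many thresholds.

I would also consider that each maximum is an observed, noisy value. An unusually high one makes the top thresholds hard to reach, but this mainly affects the upper end and would not manufacture a broad positive trend with richness.

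You would be warranted in concluding that, on average across these published experiments, richer treatments sustain more functions above thresholds up to about 80% of the observed maximum. Because richness was manipulated, this supports a causal effect in those settings. Above that level, a benefit is not established. The average describes mostly short lists of functions, and does not imply that every system benefits or that mixtures beat their best monoculture.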